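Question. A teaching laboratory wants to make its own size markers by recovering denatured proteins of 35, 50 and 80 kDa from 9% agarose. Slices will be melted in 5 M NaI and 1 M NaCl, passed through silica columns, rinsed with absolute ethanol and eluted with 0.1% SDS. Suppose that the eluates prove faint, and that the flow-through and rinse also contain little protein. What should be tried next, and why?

Model answer. The telling feature is that the fractions would not add up to the input, in a process that heats its sample before trapping it. What enters a support and appears in nothing that leaves is probably still there. Improving capture cannot retrieve it, and if an earlier step made it hard to release, that earlier step is the place to intervene.

The marker proteins would thus be sitting on the silica. A plausible, though unproven, explanation is that oxidation in the hot solution joins them into aggregates. More salt or a lower pH would address binding, which is already adequate, and would waste further slices.

The next attempt should include a thiol reductant from the start of melting. It is tempting to apply one to the loaded column instead, but in this system recovery stays poor even with 2% DTT in the eluent. Take new slices, keep the same salt concentrations, and add fresh β-mercaptoethanol to about 1% while they are still cold. Heat just long enough to dissolve them, then load, rinse and elute as before. Carry one untreated slice alongside, since the size of the gain is uncertain, and expect stronger bands from those reduced before heating.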